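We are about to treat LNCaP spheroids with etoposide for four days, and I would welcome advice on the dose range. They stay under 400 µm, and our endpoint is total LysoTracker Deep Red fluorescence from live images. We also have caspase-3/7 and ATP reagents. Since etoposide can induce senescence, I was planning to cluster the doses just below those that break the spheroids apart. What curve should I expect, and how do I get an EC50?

Expect a falling curve, and extend your doses much lower. Deep Red collects in the viable outer layers, so its total reports how much living tissue there is. Arrested spheroids may look slightly brighter, but they are smaller than controls. Your proposed range could therefore start after much of the decline has happened.

Use threefold dilutions from a lethal dose down to one that leaves growth unchanged. Add the caspase probe with the drug. After treatment, add 20 nM Deep Red and image at a fixed time as uptake levels off, usually around eight hours. Then measure ATP in those wells.

Normalize both readouts to vehicle. Fit one descending sigmoid, or two downward steps if growth inhibition and killing separate, and take an EC50 halfway down each. Small, intact spheroids with preserved mean intensity and little caspase suggest arrest, whereas dimming with caspase activation suggests killing.

The dye and ATP estimates should usually agree within about twofold. Check that they do, because this behavior is established for few models and may change with longer treatment.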